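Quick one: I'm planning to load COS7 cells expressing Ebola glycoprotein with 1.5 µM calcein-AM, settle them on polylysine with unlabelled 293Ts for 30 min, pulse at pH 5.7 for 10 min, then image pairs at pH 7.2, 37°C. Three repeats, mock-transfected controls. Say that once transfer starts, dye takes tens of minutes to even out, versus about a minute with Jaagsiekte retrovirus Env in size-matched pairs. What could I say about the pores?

Transfer rate depends on both the pore and how freely the dye moves, so I'd first consider whether calcein is trapped in organelles. AM loading can do that, but most of the dye would have to be held and slowly released to turn one minute into tens of minutes. At 1.5 µM it should be mainly cytosolic, and a trapped fraction would mostly leave residual puncta in the donor. With the same cells and loading, the fast Jaagsiekte transfer shows that the dye is mobile.

The acid pulse could temporarily alter fluorescence, but you image back at pH 7.2. Polylysine could restrain cell movement or cause some leakage, but both sets of pairs share that surface, and dye lost to the medium would not brighten one attached partner, since free calcein is membrane-impermeant.

You could therefore say that Ebola glycoprotein forms pores that pass calcein, about 0.6 kDa, but stay small and enlarge slowly compared with those made by Jaagsiekte Env. With matched cell volumes, their combined, time-averaged permeability is roughly tens of times lower. Timing from the onset of transfer separates this from slow triggering. I wouldn't quote a diameter, because pore number and flickering also affect the flux.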